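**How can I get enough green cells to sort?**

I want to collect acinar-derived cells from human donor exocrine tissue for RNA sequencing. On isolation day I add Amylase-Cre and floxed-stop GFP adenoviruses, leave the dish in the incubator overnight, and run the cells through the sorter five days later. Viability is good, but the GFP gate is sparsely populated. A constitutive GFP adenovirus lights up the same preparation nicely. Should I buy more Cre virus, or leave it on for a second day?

**Best answer**

A bright constitutive control alongside a sparse Cre label typically arises when virus gets in but the promoter driving Cre is shutting down. Human acinar cells quickly become duct-like at 37°C, and amylase transcription falls during your incubation. Extra virus does nothing to stop that, and a second warm day delivers vector to cells even less able to use it.

Move the overnight exposure to 4°C. The cells stay acinar and adenovirus still transduces them. They probably accumulate vector, then make Cre on rewarming before the promoter goes quiet.

1. On isolation day, wash the clusters twice in PBS, allowing five minutes for settling. Leave them intact.
2. Resuspend in cold, serum-free Advanced RPMI with antibiotics.
3. Add each virus at a multiplicity of infection of 100. Each stock volume is 100 × cell number ÷ infectious titre.
4. **Refrigerate for the whole night.** A few cold hours can be worse than a few warm ones.
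5. Wash off free virus and add medium with 5% fetal bovine serum, about 10 mL per 100 µL of settled cells.
6. Culture at 37°C, feeding every other day.
7. Dissociate and sort after about five warm days. Cells straight from the refrigerator will be dark.

Budget for a little under a third of cells being labelled at best. The evidence is thin and that expectation applies to directly plated cells, so split one donor's tissue between cold and warm exposure in your own format. Keep your constitutive control, add a reporter-only sample to detect leakiness, and check acinar specificity early, since rewarmed cells still lose amylase and gain CK19 and SOX9.

For sequencing, give all the samples you compare the same time in the refrigerator. Several cold days can raise NGN3 transcripts, which you could mistake for endocrine differentiation.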